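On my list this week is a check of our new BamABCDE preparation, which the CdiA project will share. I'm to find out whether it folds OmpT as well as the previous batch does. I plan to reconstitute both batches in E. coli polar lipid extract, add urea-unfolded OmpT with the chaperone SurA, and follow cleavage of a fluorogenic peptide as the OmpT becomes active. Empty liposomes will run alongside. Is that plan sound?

The word "cleavage" gives me pause, because CdiA's self-cleavage on BamA can be undetectable in polar extract and yet efficient in the phosphatidylcholine DMPC. But the cutting in my wells is done by newly folded OmpT, so I am measuring Bam-catalysed barrel folding. Extract is an established lipid for exactly that activity, and CdiA plays no part in the reaction. The plan is sound. I'll keep the extract, match the amounts of complex, and compare the two batches' fluorescence traces against the empty liposomes.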